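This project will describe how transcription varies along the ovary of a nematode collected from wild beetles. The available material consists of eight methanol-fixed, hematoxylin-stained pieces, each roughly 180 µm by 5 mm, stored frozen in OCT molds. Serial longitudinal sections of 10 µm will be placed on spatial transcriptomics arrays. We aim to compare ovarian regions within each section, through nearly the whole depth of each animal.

Each expression map arises from whatever tissue the blade passes through, and a piece frozen in a mold may lie sloped or curved beneath a perfectly flat face. A straight piece gives approximately (d − L tan θ)/t end-to-end sections, where d is diameter, L is length, θ is tilt and t is thickness. Ours would give 18 if level, half that at 1°, and none at about 2°. Aligning or capping the block face cannot correct this, so specimens will be re-embedded on a bed cut by the cryostat itself.

**Validation.** Support for this procedure is slight and does not extend to unfixed tissue. We will practice on surplus pieces and compare RNA integrity numbers between transferred and untransferred material, using sections from two or three pieces in each extraction.

**Preparation.** Plain OCT will be frozen onto the chuck and sectioned until a continuous flat surface exceeds the specimen's size. The head angle will then be locked and the chuck's rotation marked, and both will be preserved throughout. Each piece will be located by its stain, recovered cold, and cleared of old OCT, whose remnants could reintroduce a slope. Its entire length must touch the bed. Curved pieces may soften only until they settle. A little chilled OCT will be applied and frozen immediately, without thawing the bed.

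**Collection.** The operator will retract the head, reseat the chuck at the mark, allow thermal equilibration, and approach at 10 µm. Collection will begin with the first visible tissue, and neighboring sections will be placed without overlapping OCT.

**Quality control and analysis.** We will compare ovarian regions in series whose two ends appear within a few sections of each other. A short, migrating profile will be flagged as tilt, and disconnected islands as probable bowing. Regions absent from a section will be treated as unsampled.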